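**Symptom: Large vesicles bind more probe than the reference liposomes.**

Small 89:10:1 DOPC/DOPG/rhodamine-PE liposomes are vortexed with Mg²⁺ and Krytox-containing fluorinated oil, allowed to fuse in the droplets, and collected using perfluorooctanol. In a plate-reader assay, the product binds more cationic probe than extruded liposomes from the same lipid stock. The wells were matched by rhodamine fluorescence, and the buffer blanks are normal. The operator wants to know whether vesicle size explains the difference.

**Likely cause:** A shared stock does not guarantee matching membranes. Passage through the emulsion favors DOPG about threefold over DOPC and rhodamine-PE, so a nominal 10% can become about 25%. Matching wells by rhodamine then loads around three times as much DOPG as intended.

**Remedy:** Match the compositions before attributing anything to size.

1. Analyze the stock and the collected vesicles by LC-MS, using internal standards.
2. For every lipid, calculate r = (final/initial signal)/(final/initial DOPG signal).
3. Mix new lipids in proportion to target fraction divided by r. If r is one third for DOPC and dye, a 10% target requires about 3.6% DOPG.
4. Make additional batches above and below that value, and check that enough vesicles form.
5. Measure their final compositions, and load the wells according to directly quantified lipid.

**Limits:** The threefold figure has narrow support, and the adjusted recipe is only a prediction. Determine retention with your own vortex settings, and repeat whenever surfactant or droplet size changes.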